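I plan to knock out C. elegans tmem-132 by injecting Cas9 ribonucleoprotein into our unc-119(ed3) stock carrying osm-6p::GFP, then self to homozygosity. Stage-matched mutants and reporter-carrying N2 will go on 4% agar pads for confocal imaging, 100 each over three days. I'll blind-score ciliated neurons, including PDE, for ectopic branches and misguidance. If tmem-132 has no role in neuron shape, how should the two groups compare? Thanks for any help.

If tmem-132 has no role, you would expect similarly low defect rates in both groups. That assumes the strains are otherwise equivalent, so background mutations deserve a thought. Cas9 ribonucleoprotein rarely causes off-target edits, and one affecting neuron shape is less likely still. The real difficulty is unc-119(ed3), which your mutants will retain and your N2 controls lack. Loss of UNC-119 itself causes ectopic branching and axon defects, exactly what you are scoring. Selfing cannot remove it, and blinding and 100 animals per group will only measure the difference more convincingly.

Check whether your reporter carries an unc-119(+) rescue marker. If it does and the animals move normally, the difference could largely disappear, but you have not described one. Either way, use the unedited parent stock as the control, or preferably edit the reporter-carrying N2 strain directly.

As described, expect more branching and misguidance in the mutants even if tmem-132 has nothing to do with neuron shape.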